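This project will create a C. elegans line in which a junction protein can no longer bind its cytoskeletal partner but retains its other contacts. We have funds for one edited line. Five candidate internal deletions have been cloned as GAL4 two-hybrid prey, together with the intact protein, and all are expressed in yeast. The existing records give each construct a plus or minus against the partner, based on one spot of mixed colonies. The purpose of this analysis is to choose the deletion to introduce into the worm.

The choice depends on a trustworthy loss of interaction, so we will first replace the existing scores with counts from individual colonies. A binding pair can activate reporters in as few as 5–20% of co-transformants. At the low end, about 60% of ten-colony mixtures contain no responder, and the others may grow only marginally. A recorded minus could therefore lead us to build a worm whose protein still binds.

**Sampling.** We will first measure the responding fraction, p, for the intact protein. Detecting at least one responder with 95% probability requires ln(0.05)/ln(1 − p) colonies, rounded up. Each deletion will receive 100 colonies, or more if this formula requires it. Both empty-vector controls will receive equal numbers.

**Measurement.** Separate colonies from medium without tryptophan and leucine will be patched lightly onto that medium and onto gridded X-α-Gal plates that also omit histidine and adenine. All plates will be scored together after three to five days. The outcome is the proportion of viable colonies that both grow and turn blue.

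**Classification.** Fisher's exact test will compare each construct with its controls, and borderline counts will prompt further sampling. A deletion retains interaction if its excess recurs in an independent transformation, even when most colonies fail. Zero responders will be reported as "not detected", with an approximate 95% upper limit of 3/n.

**Selection.** We will favor the smallest deletion that remains undetected and whose upper limit lies clearly below the intact protein's fraction. Before editing, pull-downs with bacterially expressed proteins will check that candidate and any low-frequency positives. Its other contacts will be tested separately.

**Limits.** Evidence for such low fractions is narrow, and our intact construct will show whether they occur here. These statistical rules are safeguards rather than validated thresholds, and the fractions will not be treated as affinities.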